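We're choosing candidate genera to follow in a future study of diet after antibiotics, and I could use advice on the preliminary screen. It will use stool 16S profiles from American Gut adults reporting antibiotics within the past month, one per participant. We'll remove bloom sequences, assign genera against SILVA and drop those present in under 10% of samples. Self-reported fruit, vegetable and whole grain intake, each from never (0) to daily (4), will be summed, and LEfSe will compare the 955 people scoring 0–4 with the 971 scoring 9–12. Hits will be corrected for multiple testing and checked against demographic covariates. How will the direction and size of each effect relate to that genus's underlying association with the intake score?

Let's start with what LEfSe was built for: relative abundance profiles from distinct classes, such as body sites. It assumes that the labels mark a meaningful contrast. We have the right kind of profiles, but our classes are cut from a graded score, so we should ask whether the cutting can invent an association.

Imagine plotting one genus against scores from 0 to 12. If the line is flat, choosing the two ends leaves it flat, because we fixed the cutoffs without looking at the bacteria. If it rises or falls steadily, the ends differ in that same direction. We could miss a U-shaped relationship, but reversing a trend would take a strongly irregular curve, which is unlikely for most genera. Dropping the middle does widen the contrast. If our groups average roughly 3 and 10, we are seeing about seven points' worth of a linear slope, and standardized effects will look stronger than across the whole population. Errors in self-report will generally weaken the contrast relative to true intake.

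Then we need to consider what LEfSe means by size. Its LDA score is roughly a logarithm of the separation between groups in abundance units. A common genus moving from 20% to 22% can therefore outrank a rare one doubling from 0.1% to 0.2%. That affects how we rank candidates, but does not make either association false.

So we should expect the directions of well-supported hits to match their underlying associations with the score. The sizes will describe a high-versus-low contrast, larger than a per-point effect and weighted toward abundant genera, and should not be read as slopes or correlations. The screen is suitable for choosing candidates. To size the future study, we can regress each shortlisted genus on the full score with covariates, restoring the people who scored 5–8.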